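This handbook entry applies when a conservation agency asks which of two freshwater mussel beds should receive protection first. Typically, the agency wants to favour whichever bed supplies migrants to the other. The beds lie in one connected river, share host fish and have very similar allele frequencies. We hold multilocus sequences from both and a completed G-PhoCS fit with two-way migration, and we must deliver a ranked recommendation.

A ranking taken straight from that fit could protect the wrong bed. Above roughly one effective migrant per generation, the apparent source can switch between runs, probably because near-panmixia erases directional information.

1. Obtain three or more chains from separate seeds, because narrow intervals within one cannot reveal competing answers.
2. Calculate Nm = M × θ / 4 per chain and direction, using the mutation-scaled migration rate and the recipient's θ. A value over about 1 either way makes both directions doubtful.
3. Tabulate the chains individually, because merging them hides reversals.
4. Simulate one-way and balanced exchange at Nm of 0.01, 0.1, 1, 2 and 10, matching the beds' sizes, divergence and sampling. Refit in replicate with unchanged settings. The cutoff is only lightly tested, so this checks whether our design recovers or invents a source.
5. Check FST or ancestry tracts, which offer separate evidence of mixing.
6. Rank by source status only if chains and simulations both justify it. Otherwise, tell the agency that exchange appears high with no identifiable source, and rank on habitat, recruitment and threats.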